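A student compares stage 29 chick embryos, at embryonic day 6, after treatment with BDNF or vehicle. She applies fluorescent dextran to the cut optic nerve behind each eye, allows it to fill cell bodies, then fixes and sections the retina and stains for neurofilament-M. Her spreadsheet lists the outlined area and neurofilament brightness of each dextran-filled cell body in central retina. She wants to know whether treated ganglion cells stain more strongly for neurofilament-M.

**Question 1. When is it unsafe to regard neurofilament-M-positive cells in a young chick retina as ganglion cells?**

It is unsafe whenever the stain itself decides which cells are included. Precursors of all retinal neuron classes temporarily carry neurofilament-M and the RA4 antigen, and some move vitreally just as ganglion cells do. Someone selecting cells that way would collect a mixture. Through about day 6, that person should select Islet1-positive cells without Prox1, also removing choline acetyltransferase-positive cells at day 6 or when development is accelerated.

**Question 2. Does that concern affect this spreadsheet?**

It does not. Every cell was included because it filled with dextran from the optic nerve, and ganglion cells are the only retinal neurons with axons in that nerve. Their identity was settled by their projection. Other precursors in the section may stain brightly, but they never entered her list. Neurofilament-M is only the quantity being measured, so she can analyze these cells as ganglion cells without further antibodies.

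**Question 3. How should she complete the comparison?**

She should carry out an ordinary intensity analysis. First, she confirms that the sections lie at a consistent distance from the optic nerve head, since maturity declines toward the periphery. Second, she checks that both groups were stained together and imaged at the same unsaturated settings, with outlines drawn in the dextran channel blind to treatment. Third, she subtracts background from each cell's mean brightness, leaving out profiles crossed by labeled axon bundles. Fourth, she averages the cells within each embryo, because embryos are the independent units. Finally, she compares the group means, for example with Welch's t-test, and gives the difference with a confidence interval.

A higher treated mean would support stronger neurofilament-M staining in ganglion cells whose axons had reached the dye.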